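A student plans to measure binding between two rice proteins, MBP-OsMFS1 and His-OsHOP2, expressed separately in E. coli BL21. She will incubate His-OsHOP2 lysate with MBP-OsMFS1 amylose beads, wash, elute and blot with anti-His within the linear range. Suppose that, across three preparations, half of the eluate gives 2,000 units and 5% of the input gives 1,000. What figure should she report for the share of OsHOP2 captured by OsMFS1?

I'll start by putting both signals on the same footing. If half the eluate gives 2,000 units, the whole eluate holds 4,000. If 5% of the input gives 1,000, the whole input holds 20,000. That is 20% recovery, provided both lanes were read on the same blot and exposure.

Could OsHOP2 be sticking to MBP or the amylose resin instead of OsMFS1? No MBP-only control is mentioned, so I can't subtract that background. However, a soluble protein typically leaves roughly a percent or less of its input on washed control beads. Background would have to reach several percent to shift the estimate appreciably, and about 4,000 units to explain it entirely. That would take pronounced stickiness or aggregation, and nothing here suggests either. Running the same cleared lysate over matched MBP-only beads would confirm the attribution, and I would expect only a small correction.

She should report that about 20% of input His-OsHOP2 was recovered with MBP-OsMFS1, showing the MBP-only result alongside and subtracting it if measurable. This figure describes capture under her bait amount and washing conditions, so it is not a measure of affinity.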